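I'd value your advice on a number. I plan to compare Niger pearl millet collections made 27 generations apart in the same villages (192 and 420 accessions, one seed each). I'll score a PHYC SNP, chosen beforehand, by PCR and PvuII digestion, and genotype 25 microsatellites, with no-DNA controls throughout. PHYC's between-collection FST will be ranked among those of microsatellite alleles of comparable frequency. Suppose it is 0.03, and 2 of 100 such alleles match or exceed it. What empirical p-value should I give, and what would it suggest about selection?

The ranking works if PHYC and the microsatellites differ only in their exposure to selection. They come from the same plants, so drift, seed exchange and unequal sample sizes affect both, and matching on frequency handles much of the remaining difference.

Mutation rate is not shared. However, at roughly 0.0001 to 0.001 per generation, only about 0.3 to 3% of microsatellite copies would mutate in 27 generations, scattered among allele sizes. An FST of 0.03 implies a frequency shift of roughly ten percentage points for a common allele. Mutation matters over long divergences, but is too slow to distort this baseline appreciably.

Scoring errors would not cancel either, since incomplete PvuII digestion affects only PHYC and no-DNA controls cannot reveal it. To create this shift, though, it would have to miscall roughly a fifth of the plants, preferentially in one collection. That is unlikely with a working digest and should leave conspicuously distorted genotype proportions.

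I would report p = (2 + 1)/(100 + 1), or about 0.03, noting that it is approximate because alleles at one microsatellite are correlated. Since you chose PHYC beforehand, no genome-wide correction is needed. It changed more than most comparable neutral alleles, which is moderate evidence of selection on PHYC or a linked site, without identifying the selective pressure.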